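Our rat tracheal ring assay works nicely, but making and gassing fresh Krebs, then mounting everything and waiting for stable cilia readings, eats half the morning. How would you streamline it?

I'd switch to a HEPES-buffered solution made ahead, which removes both the morning weighing and the gassing. Use, in mM, 136 NaCl, 5.6 KCl, 2.2 CaCl2, 1 MgCl2, 10 glucose and 10 HEPES, adjusted to pH 7.4 at working temperature. Filtered and refrigerated, it keeps for a week or two, and thin rings get enough oxygen from air. Bought HBSS with calcium, magnesium and added HEPES is easier still.

If you study bicarbonate transport or need continuity with an ongoing series, keep Krebs but make 10x salts, with calcium and bicarbonate in separate stocks to prevent precipitation. Dilute, add glucose, gas for 15 to 20 minutes while you set up, and add the calcium last.

Lay out chambers the evening before and put the heaters on a timer, because much of the settling time is often just warming. Cut all the rings together and equilibrate them in parallel, ideally mounted in separate dishes, so the next is ready when you finish recording. Start once three readings five minutes apart agree within about 10%.

For an earlier start, rings generally keep overnight in DMEM/F12 with antibiotics in a CO2 incubator, though I'd use fresh ones for contractility or neural responses. Before changing over, split rings from two or three rats between the old and new methods and compare baseline and your usual agonist response.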